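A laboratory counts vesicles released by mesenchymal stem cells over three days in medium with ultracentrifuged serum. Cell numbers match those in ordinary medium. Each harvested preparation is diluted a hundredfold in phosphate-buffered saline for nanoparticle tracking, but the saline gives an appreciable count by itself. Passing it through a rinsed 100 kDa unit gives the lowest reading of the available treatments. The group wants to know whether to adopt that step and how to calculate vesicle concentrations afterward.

Most people would simply choose the treatment that leaves the fewest particles, and here that is correct.

That rule fails when the liquid being filtered is serum that cells will grow in. A 100 kDa membrane holds back most of its protein, including growth factors, and proliferation can suffer even though viability looks fine. In this laboratory, the filtered liquid is saline used after harvest. It has no protein to lose, its salts pass freely, and it never feeds a cell.

The calculation follows from what enters the instrument. Let C be the particle concentration of the preparation, S that of the saline, and D the dilution factor. A fraction 1/D of the measured liquid is sample and the rest is saline, so the reading is:

M = C/D + S(1 − 1/D).

Rearranging gives:

C = DM − (D − 1)S.

At a hundredfold dilution, any error in S is multiplied by 99. Filtering the saline reduces S and cannot alter what the cells produced, so the cleanest saline is the best choice.

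1. Rinse the 100 kDa unit with saline and discard the rinse.
2. Filter enough saline for the session into a clean tube.
3. Measure S with the camera and detection settings used for samples.
4. Dilute each preparation in that saline, confirm that it falls within the instrument's working range, and record several readings.
5. Calculate C from the mean reading.
6. Repeat for cell-free medium that was incubated and processed identically.
7. Subtract the cell-free value from the conditioned value to estimate the cell-derived concentration, and take their ratio as an indication of purity.

Report the results as particles, since tracking also detects lipoproteins and aggregates. The culture medium can stay as it is.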